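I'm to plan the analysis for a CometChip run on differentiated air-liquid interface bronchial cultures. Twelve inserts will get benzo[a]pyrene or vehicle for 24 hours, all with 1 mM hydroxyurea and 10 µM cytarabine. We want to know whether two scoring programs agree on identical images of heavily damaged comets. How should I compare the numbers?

My controls will be drugged too, and a baseline that makes its own signal can shrink a treatment's apparent effect. That may well happen, since these repair inhibitor concentrations, tolerated by monolayers, raise damage in differentiated cultures. If I were measuring the benzo[a]pyrene response, I would titrate down around 0.25 mM and 2.5 µM.

But that error needs a treated-versus-control contrast, and mine is between two readings of one image. Whatever broke the DNA, both programs see the same pixels. I'll keep the recipe, pair the scores by comet, and plot their differences against their means, allowing for clustering by insert.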